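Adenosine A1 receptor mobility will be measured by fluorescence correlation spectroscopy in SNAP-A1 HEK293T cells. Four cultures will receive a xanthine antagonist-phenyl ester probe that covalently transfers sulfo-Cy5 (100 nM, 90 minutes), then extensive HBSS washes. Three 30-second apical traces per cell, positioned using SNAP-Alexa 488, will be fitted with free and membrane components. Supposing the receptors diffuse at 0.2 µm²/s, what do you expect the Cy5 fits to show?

For a red detection volume with a radius of roughly 0.25 to 0.3 µm, I get a receptor dwell time of about 80 to 110 milliseconds, from radius squared divided by four times the diffusion coefficient. A 30-second trace spans a few hundred such times, enough for a usable, somewhat noisy fit.

If the curves looked good but gave the wrong answer, I would first ask whether Cy5 was on the receptor, since positioning with Alexa 488 only locates the membrane. The probe could lodge in lipid or acylate other proteins. However, sulfo-Cy5 is charged and hydrophilic, and the washes are extensive. At 100 nM, a phenyl ester also reacts slowly with bystanders compared with a lysine held beside it by xanthine binding. Off-target dye would need to make up a substantial share of the mobile signal to shift the fit, which is unlikely in cells overexpressing A1. Labelling in the presence of excess unlabelled antagonist would confirm that.

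I would next consider the dye's photophysics. Cy5 blinks over microseconds to tens of microseconds, which can inflate the apparent free fraction but is far too fast to be confused with receptor movement. Bleaching during a transit could shorten the apparent dwell time, though a large error requires much of the dye to bleach within about a tenth of a second. At the low powers appropriate for membrane measurements, I expect a modest bias at most, which would show as a longer dwell time when the power is reduced.

I expect the Cy5 fits to show a dominant membrane component near 0.2 µm²/s, with a dwell time of roughly 0.1 seconds, representing labelled A1 receptors. A smaller fast component, around 0.1 milliseconds or less, should reflect residual free probe or dye together with some blinking. The slow component can reasonably be read as receptor mobility.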